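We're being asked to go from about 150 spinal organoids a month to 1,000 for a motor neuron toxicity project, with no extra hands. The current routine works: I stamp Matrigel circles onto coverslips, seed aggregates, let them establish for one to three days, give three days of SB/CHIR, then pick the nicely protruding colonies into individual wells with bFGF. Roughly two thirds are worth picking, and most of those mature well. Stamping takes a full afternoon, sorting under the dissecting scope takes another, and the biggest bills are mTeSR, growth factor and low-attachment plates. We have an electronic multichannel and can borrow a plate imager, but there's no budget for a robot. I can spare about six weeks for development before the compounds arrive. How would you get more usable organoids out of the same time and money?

I'd spend the six weeks raising the usable fraction and eliminating stamping and hand sorting. At your current yield, 1,000 picks takes 1,500 colonies, so plan on about 450 a week to cover later losses.

- From the next batch, try starting SB/CHIR the day after seeding, with circles at least half covered but not full. Full circles tend to dome instead of protruding, so longer waits may explain some rejects. The best coverage is uncertain, so use the imager to compare roughly 50%, 70%, 90% and full, then count protrusions on day three. Starting earlier also saves mTeSR.
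- In weeks 1 and 2, try making patterns in bulk, using a larger stamp or a reusable silicone stencil. Also try 2,000 to 5,000 cells per U-bottom well, which could remove patterning altogether if motor neuron yield holds.
- In weeks 3 and 4, lift everything and use the imager to select by size and shape, checking against your own picks. Try pooled culture in six-well plates on a shaker, if available, until dosing. If organoids fuse, keep individual wells and use the multichannel.
- In weeks 5 and 6, run one full-size batch, and compare the earlier pilots with handpicked organoids for ISL1/HB9 staining and response to a known toxicant such as vincristine.

To cut costs, coat ordinary plates with poly-HEMA, pack more circles into each well of mTeSR, and test 100 µL cultures with half changes. Heat-stable bFGF may also reduce feeding.

If bulk harvesting lowers quality, keep picking, but from imager maps. Spread each compound and its controls across batches, and ask whether 1,000 is really needed once you know the assay's variability.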